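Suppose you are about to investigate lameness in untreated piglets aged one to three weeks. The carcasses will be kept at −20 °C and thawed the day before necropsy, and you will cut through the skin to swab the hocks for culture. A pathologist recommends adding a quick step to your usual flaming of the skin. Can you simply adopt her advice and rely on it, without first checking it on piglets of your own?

Yes, adopt it, provided the step is 70% alcohol before the flame. Its benefit is known for thawed piglets up to four weeks old, which includes yours.

To see how far you can rely on it, follow the swab. A plate shows whatever was alive on its tip, whether that came from an infection, arrived after death or was picked up on entry. After flaming alone, about two thirds of these swabs grow mixed flora. Alcohol first roughly halves that, probably by removing skin organisms that survive the heat, though practice may contribute too. Half of two thirds is one third, so expect nearly one culture in three to stay mixed.

More than half of normal-looking joints in such piglets also yield bacteria. It follows that even a well-collected positive swab cannot establish arthritis without supporting lesions.

Skip the preliminary comparison. Disinfect each hock with 70% alcohol, flame for 2–4 seconds, incise with a sterile blade and swab the synovial membrane. Judge each isolate by its purity, its amount and the joint's lesions.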